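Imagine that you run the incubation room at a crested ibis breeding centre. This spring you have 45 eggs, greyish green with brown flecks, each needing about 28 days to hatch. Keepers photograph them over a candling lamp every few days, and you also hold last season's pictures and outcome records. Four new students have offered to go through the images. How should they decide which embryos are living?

Have them judge the edge of the air cell. It stays crisp in a living egg and blurs after death as the contents break down. The poultry rule of vessels for life and a blood ring for death needs detail that these shells can hide, so students who insist on vessels will write off living embryos.

First, photograph every egg from both ends, and assemble age-matched references of known status.

Second, and this matters most, give this instruction: "Find the bright air space at the blunt end. If its border is sharp and smooth, write alive. If it is blurred, or just a vague cavity, write not alive. If the picture is poor, write unreadable. Never count missing vessels as death."

Third, settle doubts from the pointed end, where a clearly edged, evenly dark shadow supports life. Size alone misleads, because decomposed yolk also casts a big shadow.

Fourth, use eggs that hatched to learn when the border becomes dependable. In ibis it sharpens over Days 7 to 12, so early blur settles nothing. Infertile eggs lack a sharp border too. To separate them, look back to Days 4 to 6, when fertile eggs develop a growing, well-defined shadow.

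Fifth, run a blind pilot on images outside the reference set. Calculate each student's fraction of living embryos called alive and of dead embryos called dead, then kappa between students. Compare cues by logistic regression against true status, accounting for scorer and repeated pictures of each egg.

Expect disagreement, and expect that a beginner may miss up to half the deaths. The evidence is narrow, and the border is unproven as a standalone rule. So before any egg is discarded, someone experienced candles it again, looking for arrested growth, a shifting shadow, and fluid entering the air space on gentle tilting.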